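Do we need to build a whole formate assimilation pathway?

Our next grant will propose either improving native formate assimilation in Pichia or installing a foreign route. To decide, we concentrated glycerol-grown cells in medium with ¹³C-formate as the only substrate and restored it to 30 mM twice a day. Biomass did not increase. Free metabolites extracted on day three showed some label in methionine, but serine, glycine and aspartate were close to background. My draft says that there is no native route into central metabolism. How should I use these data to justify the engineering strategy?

These data cannot rule out a native route, so repeat the labelling with a harvest at about 24 hours before choosing. In resting yeast on formate alone, free metabolites can label early and lose enrichment by day three, while methionine retains it. The likely reason is starvation. Formate oxidation gives only one NADH, assimilation needs ATP and reducing power, and when it stalls, unlabelled biomass carbon dilutes the pools. Refeeding does not necessarily prevent this.

1. Set up replicate labelled cultures alongside identical ones given unlabelled formate. Sample at 2 hours for entry points, 24 hours for the main result and 72 hours for any decline.

2. Assay residual formate at every top-up, 5 to 12 hours apart. Consumption equals the concentration after the previous feed minus the current concentration, all divided by elapsed time and cell density. If it drops sharply before the main harvest, harvest then.

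3. Quench in 60% methanol at about −27 °C, filter rapidly and extract in hot 75% ethanol.

4. Correct peak areas for natural isotopes, leaving the metabolite's own carbons uncorrected. Divide each isotopologue's area by the total, and calculate labelling as control M+0 minus labelled M+0.

5. Keep only fragments whose controls match theoretical distributions within 5%. Accept a decrease only when it exceeds both that measured error and replicate scatter.

6. Inspect serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct formate incorporation, whereas label confined to the carboxyl position could be refixed ¹³CO₂. Then check glycine and aspartate.

Early non-carboxyl label in serine, followed by spread to other pools, would give you native activity to build on, although it would not show that the route can sustain growth. Finding none during active consumption would strengthen the case for a foreign route.

Treat 24 hours as a starting point. The supporting evidence is limited, starvation has been inferred rather than measured, and a different preculture may shift the timing. Your own late sample will show how much label is lost.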